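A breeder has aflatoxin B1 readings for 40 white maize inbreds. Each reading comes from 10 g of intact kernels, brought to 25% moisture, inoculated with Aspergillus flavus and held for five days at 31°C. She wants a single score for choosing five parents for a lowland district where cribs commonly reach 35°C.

Model each reading as A(T) = F(T) × S(T), where F is the toxin made in undefended kernels at temperature T, and S is the fraction that an inbred's defences permit. Warming to 35°C lowers F only modestly, but S can climb from near zero to a susceptible line's value. Consequently, A(31) sets no ceiling on A(35), which must be measured.

She should therefore assay her finalists concurrently at both temperatures, with replication and otherwise identical conditions. Her score is max[mean A(31), mean A(35)], and the lowest scores win. If all are high, she needs new germplasm.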